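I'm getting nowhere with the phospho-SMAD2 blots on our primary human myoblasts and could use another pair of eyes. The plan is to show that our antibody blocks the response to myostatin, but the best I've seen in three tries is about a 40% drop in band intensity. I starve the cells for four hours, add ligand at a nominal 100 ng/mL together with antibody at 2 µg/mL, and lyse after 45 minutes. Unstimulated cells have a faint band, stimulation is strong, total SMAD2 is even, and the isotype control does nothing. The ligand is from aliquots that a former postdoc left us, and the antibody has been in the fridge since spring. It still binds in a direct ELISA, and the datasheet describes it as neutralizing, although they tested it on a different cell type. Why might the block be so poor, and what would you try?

You most likely have too little antibody for that much ligand. Myostatin at 100 ng/mL is about 4 nM dimer, and 2 µg/mL IgG is about 13 nM, so you have only a threefold excess. That ligand dose is probably near saturation too, so you could neutralize most of it and still see a strong band. Adding them together makes this worse, because signaling starts before binding is complete.

I'd first titrate myostatin from 3 to 100 ng/mL and choose the lowest dose giving a clear, submaximal response, probably 10 to 30 ng/mL. This also allows for the inherited aliquots differing from their label. Then preincubate that dose with antibody at 0, 0.3, 1, 3, 10 and 30 µg/mL for an hour at 37°C, keeping your starvation and lysis times. Include unstimulated cells, isotype at the top dose, and ligand plus follistatin at about 1 µg/mL as a positive control for blocking. If cells are scarce, just try 20 ng/mL ligand with 20 µg/mL antibody and those controls. Use unsaturated exposures and subtract the unstimulated signal after normalizing to total SMAD2, since raw intensity understates inhibition.

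If follistatin blocks but the antibody still doesn't, the antibody becomes the main suspect. A direct ELISA shows binding to coated protein, which says little about neutralizing potency in solution. Compare your doses with those behind the datasheet's ND50, then try a fresh vial or another clone. Months in the fridge are usually fine, and the cell type is unlikely to matter much beyond its sensitivity to ligand.

If neither blocks, buy fresh mature myostatin, as the old aliquots may be mislabeled or contain something else, such as TGFβ. Should the blots prove too noisy for a dose curve, establish the ratio in CAGA reporter cells and confirm two or three conditions in your myoblasts.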